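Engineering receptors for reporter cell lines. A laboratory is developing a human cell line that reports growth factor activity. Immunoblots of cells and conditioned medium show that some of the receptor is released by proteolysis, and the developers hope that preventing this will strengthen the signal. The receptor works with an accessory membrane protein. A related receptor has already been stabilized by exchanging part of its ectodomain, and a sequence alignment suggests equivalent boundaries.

An alignment establishes neither where a protease cuts nor which contacts an exchange will destroy. Drosophila provides an illustration. Frazzled FNIII domains render Robo1 uncleavable, whereas Robo3 carrying them is processed as usual in cultured cells and lacks detectable binding to RPTP69d, a protein that elevates its surface abundance. How often other families behave this way is uncertain, so each receptor needs direct testing.

Begin by placing different tags on the two ends of the receptor. Deglycosylate the fragments from cells and medium, and locate the cleavage region by comparison with truncated standards. Introduce several small alterations there, leaving native domains intact where possible.

Next, screen at expression levels close to those of the wild-type construct. Using the cytoplasmic tag, calculate:

Cleaved fraction = fragment / (fragment + full-length receptor).

A useful variant lowers this fraction and releases less ectodomain. It must also retain binding to both ligand and accessory protein. If the accessory protein normally increases the surface-to-total ratio, measure that ratio with and without it and require the same response. Otherwise, a cleavage-resistant receptor could yield a weaker reporter.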